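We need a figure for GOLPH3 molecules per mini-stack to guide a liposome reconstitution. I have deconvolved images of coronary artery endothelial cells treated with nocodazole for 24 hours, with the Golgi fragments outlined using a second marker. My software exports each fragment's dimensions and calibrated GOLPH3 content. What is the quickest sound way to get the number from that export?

Add a column estimating how many stacks each fragment holds: divide its length by 0.6 μm and round to the nearest whole number, with a minimum of one. For each cell, divide the fragments' total GOLPH3 by that column's total.

You need this because roughly half the fragments may be stable two-stack units, so a simple fragment average would overshoot about 1.5-fold. That proportion is not a settled finding across labs. Quote your own, and check by electron microscopy or super-resolution that the long fragments really are pairs.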